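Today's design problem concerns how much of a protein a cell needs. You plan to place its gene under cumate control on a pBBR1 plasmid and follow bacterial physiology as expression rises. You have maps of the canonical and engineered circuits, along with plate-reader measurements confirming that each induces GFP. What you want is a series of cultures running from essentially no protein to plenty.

Use the engineered P_CymRC cassette with its codon-optimized repressor gene, but restore the repressor's wild-type serine 110 and alanine 171. This is the decision that matters most. The evolved repressor, CymR^AM, looks like the natural choice, yet its S110G and A171V substitutions raise uninduced expression on pBBR1 in both E. coli and Burkholderia. It also responds to less cumate, which shortens your graded range. A171V contributes most, and S110G only partly offsets it. The mechanism and fold size are not established.

First, revert both positions, because S110G alone also causes leak. The product is called CymR^GV, although it encodes the wild-type residues. You can expect it to leak less than either parent.

Second, compare it with both parents in your host on one backbone. If the order surprises you, swap the residues in both directions to distinguish protein effects from promoter and codon effects.

Third, titrate from a few micromolar to about 200 µM cumate in E. coli, include solvent alone, and extend the series if it has not leveled off. Expression is (fluorescence − blank fluorescence)/(OD600 − blank OD600). Evaluate basal output, maximum output and graded width separately.

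Fourth, blot the uninduced cells. Then express an enzyme in a strain lacking it and compare uninduced product with an enzyme-free control. Even a tight plasmid can yield product when the protein is undetectable. If that would spoil your experiment, try single-copy integration and repeat the check.

Fifth, compare an empty circuit with a circuit-free backbone, each with and without cumate. The repressor itself can shift the proteome, so uninduced cells may not be neutral.

Remember that this ranking comes from one backbone in two species and may move with copy number or repressor abundance. You cannot credit the promoter alone for the advantage over the canonical circuit, since other cassette features differ. Cumate-degrading hosts need their own validation, and CymR^AM may still suit you when low-dose sensitivity outweighs leak.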